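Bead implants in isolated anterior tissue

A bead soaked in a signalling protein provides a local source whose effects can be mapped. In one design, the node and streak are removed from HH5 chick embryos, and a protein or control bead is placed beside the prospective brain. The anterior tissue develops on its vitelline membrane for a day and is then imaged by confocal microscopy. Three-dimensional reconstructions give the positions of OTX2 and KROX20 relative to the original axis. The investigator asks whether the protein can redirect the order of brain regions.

This design requires the tissue to keep its orientation. Excision leaves a slot between the two halves of the neural plate. If it stays open and the explant has room to spread, the halves fold independently, grow forwards, collide and protrude backwards. The brain often turns inside out, with several OTX2 patches behind KROX20. A reconstruction records this faithfully but cannot tell moved cells from respecified ones. Control beads do not solve the problem, since both groups may invert and obscure any real effect.

Prepare every group as follows.

1. In filter-paper culture, cut just ahead of the node and emerging axial mesendoderm. Continue along both sides of the streak past the prospective neural plate, then diagonally outwards and backwards through the area opaca.
2. Lift out the excised tissue, and clear yolk and saline from the explant and surrounding membrane.
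3. Bring the sides together with an eyelash knife until they touch.
4. Using a soldering iron at about 250°C, burn small spots in the membrane all around the explant, close to its edge. This restrains the spreading extraembryonic tissue.
5. Place the bead, confirm that the edges still touch, record the orientation and incubate for about 24 hours.
6. Stain for CHORDIN alongside the regional markers, and analyse positive explants separately because they contain node tissue.

Steps 3 and 4 matter most and belong together. Controls should heal along the midline and show OTX2 anterior to KROX20, although roughly a third may lack KROX20 at this stage. Closure does not restore ventral markers, which need axial mesendoderm.

The procedure rests on illustrative movies and stains, without measured inversion rates. Use pilots to choose a burn distance that maintains closure without scorching, and check that tightly confined intact embryos pattern normally. Follow any reversal by time-lapse imaging before attributing it to the protein.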